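In young plate-grown Arabidopsis seedlings transferred to the carotenoid biosynthesis inhibitor fluridone, the number of emerged lateral roots can rise on pre-existing root while falling on root grown afterwards. Overall density rises while the primary root slows, so the increase is easily dismissed as a length artefact. The usual checks can mislead: total counts pool opposite responses, and scoring only new growth misses the increase.

Fluridone raises overall density and root auxin by inhibiting phytoene desaturase. The early auxin rise may produce the extra laterals, but existing primordia might instead emerge sooner because the slowed tip draws fewer resources.

Either way, score the zones separately. Marking takes minutes and reveals both responses.

1. Transfer five-day-old seedlings to fluridone or mock medium and mark each root tip. A workable starting dose is 800 nM.
2. After four days, count emerged laterals above and below the mark, and measure each zone's length.
3. Compare each zone with the same zone in mock-transferred seedlings. A higher count above the mark cannot come from a shorter denominator, but a lower count below it may partly reflect reduced growth.

The pattern holds for the Columbia accession transferred at five days, on half-strength MS with 1% sucrose in constant light. Norflurazon, diflufenican and picolinafen also appear to raise overall density, but their effects by zone aren't established. Another species or light regime might change the response, and there higher density could be entirely a length effect.

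The general principle is that any transferred root contains tissue formed before and during treatment, and pooling them can hide opposite responses. In similar experiments, mark the tip and score both zones by default, without assuming either direction.

If your conclusion depends on extra initiation, grow 12 to 15 seedlings per treatment and count on days four and seven. If controls catch up above the mark, suspect faster emergence. Count primordia in cleared roots before claiming that more were initiated.

Whole-root counts and lengths are right for seedlings germinated on the inhibitor and for untreated carotenoid mutants, which have no pretreatment zone. Totals also suffice when both zones move together or you only need the number at harvest, and new growth alone is right when the question concerns only root formed during treatment. If you are asking how transfer to the inhibitor changes branching, score both zones before deciding whether higher density is real.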